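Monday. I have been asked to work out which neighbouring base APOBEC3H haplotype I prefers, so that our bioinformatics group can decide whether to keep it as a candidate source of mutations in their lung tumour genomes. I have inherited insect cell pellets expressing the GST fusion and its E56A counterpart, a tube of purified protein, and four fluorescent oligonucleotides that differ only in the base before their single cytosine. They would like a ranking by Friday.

I should run all four substrates against enzyme still attached to freshly washed glutathione beads. The purified tube is tempting, but this fusion can come off the resin with no detectable activity. Four empty lanes might then get a working enzyme struck off the candidate list. Nobody knows the cause, so I cannot count on a quicker elution or RNase to fix it.

Bound enzyme also decays in the fridge, which means capture and reactions both go on Wednesday.

After binding the lysate, I will wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then repeat without detergent. I will bring the beads to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Each tube immediately gets 18 µL through a wide-bore tip. I must remix every time, or uneven bead amounts will look like a preference.

Next comes 2 µL of 1 µM oligonucleotide, giving 100 nM. I will start with two hours at 37°C, keeping the beads suspended. Then I spin them down, treat the supernatant with uracil DNA glycosylase followed by alkali, and run a denaturing gel. My ranking comes from product/(product + remaining substrate), with background subtracted from both bands.

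What would make me trust it? E56A beads and reactions without glycosylase must give no product, and a uracil-containing oligonucleotide incubated with beads must be recovered and cleaved. If bands are faint, I will try more or fresher beads, plus a parallel tube with RNase A, since RNA can inhibit this enzyme.

The elution loss is only an unquantified observation on one construct. I can check it here by eluting some of Wednesday's batch and comparing equal protein amounts. Friday's report will give approximate preferences only, because beads are poorly suited to kinetic constants.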